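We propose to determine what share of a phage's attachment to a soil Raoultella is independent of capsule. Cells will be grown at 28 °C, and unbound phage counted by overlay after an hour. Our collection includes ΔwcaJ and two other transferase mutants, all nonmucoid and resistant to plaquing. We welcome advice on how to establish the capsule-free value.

**Review.** The estimate depends on a complete absence, yet the candidates are vouched for only by gross phenotypes. Crippling a process can erase its conspicuous effects while sparing those that need very little of it. Cancer biologists meet this with a "dead" version of the kinase LKB1, which no longer restrains growth but can restore gene expression, probably because it is slightly active.

Mucoidy needs plenty of polysaccharide, whereas attachment may not. Any remnant would inflate your capsule-independent share.

In the related Klebsiella, rough, plaque-resistant mutants, including ΔwcaJ, can keep high-molecular-weight polysaccharide and adsorb most phage over an hour. Others that look alike adsorb very little. The evidence is correlational and varies by laboratory, so please test whether Raoultella does this.

Include all three mutants at matched densities, with 10- and 60-minute samples and time-matched cell-free controls. Extract polysaccharide from about 10⁹ CFU of each and of the parent, remove lipopolysaccharide, and compare size distributions by 12% SDS-PAGE with alcian blue. Base the estimate on mutants without detectable large polymer. If all retain it, present the lowest adsorption as an upper estimate, with residual capsule not excluded.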